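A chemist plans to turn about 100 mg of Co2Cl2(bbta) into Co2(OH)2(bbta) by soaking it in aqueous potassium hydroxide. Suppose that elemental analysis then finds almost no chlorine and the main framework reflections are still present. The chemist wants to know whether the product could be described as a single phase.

1. Would those observations establish purity?

No. KOH can leave significant Co(OH)2 even as the framework forms. This rests on scant diffraction data, and labs' results disagree.

2. Which preparation is preferable?

Use three 24-hour room-temperature soaks, each in 100 mL of fresh 1 M aqueous ammonia, then wash with water until no longer basic. This largely prevents the impurity.

3. How should the chemist judge the product?

Search its powder pattern specifically for Co(OH)2. Expect little or none, and report a single phase, within the instrument's detection limit, when those reflections are absent.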